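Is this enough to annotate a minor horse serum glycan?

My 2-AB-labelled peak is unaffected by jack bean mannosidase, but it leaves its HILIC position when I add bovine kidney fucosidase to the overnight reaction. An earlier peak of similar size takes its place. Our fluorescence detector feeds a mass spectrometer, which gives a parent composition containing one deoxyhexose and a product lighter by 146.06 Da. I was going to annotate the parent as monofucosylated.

Yes, your annotation is sound. Disappearance in that enzyme mixture can mislead when it is the only evidence, because glucosaminidase contaminating the kidney preparation may expose GlcNAc-capped arms to mannosidase. A glycan without fucose can then vanish too. That route would remove 203.08 Da for each GlcNAc, followed by mannose residues. Your parent contains a deoxyhexose and loses just 146.06 Da, which is the mass of a fucose residue. The fucosidase has done its intended job, so keep the assignment and quantify the peak from the sample that received no enzyme.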